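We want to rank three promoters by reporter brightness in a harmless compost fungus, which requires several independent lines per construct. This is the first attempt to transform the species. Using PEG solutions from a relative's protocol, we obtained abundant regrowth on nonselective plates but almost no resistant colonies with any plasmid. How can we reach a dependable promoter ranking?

Ranking requires lines, and expected lines equal protoplasts × fraction stably acquiring DNA × fraction of those regenerating. Regrowth informs only the last factor. The sugar in the buffer and PEG can change the product more than tenfold, so good regrowth can accompany near failure. It follows that you must choose sugar by transformant count. Cross 200 g/L mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG4000 in triplicate, keeping cells, DNA and plates constant. Limited Ilyonectria evidence favours nearly saturated mannitol with 40% PEG, but build your promoter lines with your own winner.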